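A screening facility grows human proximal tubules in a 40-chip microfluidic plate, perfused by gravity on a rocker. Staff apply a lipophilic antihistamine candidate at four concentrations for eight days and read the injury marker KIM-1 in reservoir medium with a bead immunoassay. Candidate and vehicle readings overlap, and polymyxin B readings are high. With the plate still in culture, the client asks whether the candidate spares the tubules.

**1. Which measurement must come first?**

Count dead cells in the tubules themselves, at every dose and in both controls. Stain with 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342, checking that rocking carries dye along each channel. Image at least three random regions per tubule and calculate percent viability as 100 × (nuclei − dead cells) / nuclei. Each chip is one replicate.

**2. Why does the polymyxin B response not settle the matter?**

Any immunoassay of medium sees only the KIM-1 that cells make and release. Polymyxin B provokes release, but another compound may fail to, even at ten times a cell-killing concentration. Such misses are sparsely documented, and staining reveals whether this is one.

**3. What else does a reassuring answer require?**

Exposure must be verified, because plastic can remove lipophilic compounds. Measure parent and metabolites by LC–MS/MS in dosing medium, reservoirs and lysates, and include a cell-free chip. Report no detectable injury only if delivery is confirmed and direct measures are negative, ideally across donors.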